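Aligning short sequencing reads to a reference genome lets geneticists detect extra gene copies as extra coverage. If a copy's introns have diverged, however, their reads fail to align. Only the exons appear amplified, and a complete duplicate passes for one without introns.

Similarly, the marker S100B labels nearly all GFAP-positive astrocytes at the midline of the mouse corpus callosum, but many lateral astrocytes lack it, so counts there run low. Both methods equate being unrecognised with being absent.

**Worked case**

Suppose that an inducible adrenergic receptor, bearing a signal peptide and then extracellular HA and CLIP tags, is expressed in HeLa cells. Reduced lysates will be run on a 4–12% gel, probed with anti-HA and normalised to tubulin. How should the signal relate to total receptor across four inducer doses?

One probe must here represent several processed forms, and it will undercount if any escapes it. The antibody corresponds to the aligner or marker, and mature receptor may correspond to the divergent introns or lateral astrocytes. That suspicion comes from similarly tagged M3 muscarinic receptor, whose abundant N-glycosylated form can escape anti-HA even when denatured, for unknown reasons. If this receptor behaves likewise, the dose curve will describe only an immature minority.

To find out, compare anti-HA with anti-SNAP/CLIP on the same lysates. Assign bands on the latter blot: receptor should be absent from parental cells, and about 6 µM tunicamycin throughout induction should eliminate the slower, mature band. Calculate the total from anti-SNAP/CLIP as (mature + immature) / tubulin.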